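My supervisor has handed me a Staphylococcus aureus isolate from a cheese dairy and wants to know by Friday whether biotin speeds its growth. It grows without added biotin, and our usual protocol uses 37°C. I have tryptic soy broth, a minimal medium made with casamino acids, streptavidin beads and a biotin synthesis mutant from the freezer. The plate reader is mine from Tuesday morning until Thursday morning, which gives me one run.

With only one run, temperature is the choice that matters most, and I will use 30°C. Making biotin is costly, but that cost need not limit growth at 37°C, so our usual protocol could give overlapping curves. At 30°C, a supplement may cut the doubling time by about a third. Cooler membranes might raise the demand for biotin through fatty acid synthesis, although that explanation is unproven.

1. On Monday I will start three overnight cultures of the isolate and one of the mutant.

2. The casamino acids may contain biotin, and a few nanomolar would erase the contrast. I will treat the medium with streptavidin beads, remove them and filter it.

3. On Tuesday I will wash each culture once and dilute it to OD600 0.0001. Starvation passages should be unnecessary. A heavier inoculum would finish sooner but carry over more biotin, and I have no time to test that.

4. I will load 500 µL per well in a 48-well plate, with either no biotin or 4 nM biotin, and include blanks. The reader will shake at 30°C and measure every 15 minutes.

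5. The slower culture sets the duration, which is lag + doubling time × log2(target OD/starting OD). If I assume a four-hour lag and four-hour doublings, reaching OD 0.05 takes about 4 + 4 × 9 = 40 hours. That fits my booking.

6. I will check that the mutant grew only with biotin. Then I will fit ln(blank-corrected OD) against time over each exponential phase and calculate ln2/slope.

The evidence for this effect is narrow and other labs have had mixed results, so I must confirm it in this isolate with independent repeats. If the control works and the isolate shows no difference, I will ask to test another temperature. Friday's report will give the medium and temperature beside every doubling time.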